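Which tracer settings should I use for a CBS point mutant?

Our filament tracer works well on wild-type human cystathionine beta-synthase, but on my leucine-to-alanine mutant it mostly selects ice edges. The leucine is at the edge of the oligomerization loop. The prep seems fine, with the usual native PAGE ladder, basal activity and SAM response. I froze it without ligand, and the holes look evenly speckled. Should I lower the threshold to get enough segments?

Data like yours can arise when a weakened contact leaves the enzyme as free dimers on the grid. Those dimers still catalyze and respond to SAM, and a gel ladder does not demonstrate long filaments in ice. Your speckles may be the protein, in which case a lower threshold will mostly add junk.

Given where that leucine sits, switch to a blob picker matched to one dimer. Make the box 1.5–2 times its longest dimension, pick again at tetramer size, and run reference-free classification. Leave out helical symmetry, and return to tracing only if you find filaments.

At the bench, compare melting temperatures with wild type. You can also preheat aliquots across a temperature range, assay them, and find where heat activation is half complete. Lower values for the mutant are warnings, though domain destabilization lowers both too.

Few such variants have been imaged, and interface changes do not always remove filaments, so confirm against wild type at equal concentration in the same buffer. Screen SAM separately after checking for precipitation, since it may change assembly.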